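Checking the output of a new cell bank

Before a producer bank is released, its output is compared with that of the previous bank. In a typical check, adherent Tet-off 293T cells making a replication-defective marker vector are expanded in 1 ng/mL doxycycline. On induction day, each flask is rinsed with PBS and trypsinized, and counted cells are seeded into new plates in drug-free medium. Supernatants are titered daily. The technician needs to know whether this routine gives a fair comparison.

The total from a series of daily harvests depends partly on how long the producing layer stays attached. For that reason, an established layer of Tet-off 293T cells grown in about 1 ng/mL doxycycline is normally induced by draining and refilling alone. Rinsing it tends to lower the total and make it more variable, probably by loosening cells that must remain in place for another week.

Here, however, the rinsed layer is trypsinized moments later. Production takes place in a new layer that forms after all the washing is over, so the rinse cannot disturb it. The PBS also has a useful job, which is to remove serum that would inhibit trypsin. The routine should therefore go ahead as written.

1. Grow both banks to similar confluence, using the same medium and doxycycline concentration.
2. Aspirate the medium, rinse with PBS and trypsinize as for an ordinary passage.
3. Stop the trypsin with doxycycline-free complete medium, pellet the cells gently and resuspend them in more of that medium.
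4. Count viable cells and seed replicate plates from each bank at the same established density and fill volume.
5. Leave the cells undisturbed to attach, and change the medium gently at 24 hours.
6. Collect and refeed daily from 48 hours, following the same schedule for both banks, until detachment becomes substantial.
7. Record the volume, infectious titer and number of detached cells for every collection.

For each plate, calculate cumulative yield per area as the sum of (titer × collected volume) divided by growth area. Compare the bank averages against the laboratory's acceptance limit, taking the spread between replicates into account. A single early titer is insufficient, because cultures that start alike may decline at different rates.

The result is a fair comparison of the two banks in plates. Any forecast for multilayer production should still be confirmed at that scale, where yield per area may be lower.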